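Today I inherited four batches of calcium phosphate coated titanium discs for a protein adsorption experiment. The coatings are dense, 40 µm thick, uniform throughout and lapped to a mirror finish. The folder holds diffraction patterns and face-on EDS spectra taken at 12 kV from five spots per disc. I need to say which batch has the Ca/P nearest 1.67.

Is there any reason to cut these? Face-on ratios can misrank coatings when the surface is rough or the beam reaches a different layer underneath, and then polished cross-sections are worth making. These coatings are flat and uniform for 40 µm, while the beam samples only about 1–1.5 µm. A section would show the same material in the same geometry.

I will use the existing spectra, divide calcium by phosphorus atomic percent at each spot, and compare batch means and spreads. As usual, the diffraction patterns will tell me which phases are present.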